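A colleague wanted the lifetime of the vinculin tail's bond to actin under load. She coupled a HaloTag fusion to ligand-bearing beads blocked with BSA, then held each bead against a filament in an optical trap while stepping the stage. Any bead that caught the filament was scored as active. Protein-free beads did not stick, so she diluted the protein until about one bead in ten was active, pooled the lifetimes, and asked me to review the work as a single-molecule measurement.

The scoring needs another control. Even with covalent chemistry, a bead can bind once and never again, probably because load strips off protein adsorbed to the BSA. Protein-free beads cannot show this. Such catches inflate the active fraction and may end early, since either the bond or the anchor can fail.

She should make beads without HaloTag ligand, then block, incubate with the full fusion, wash and assay them identically. The evidence for this artifact is only qualitative, so these mocks must establish its frequency.

She should also require two separate loaded events before calling a bead active, washing better or raising that cutoff if mocks pass. Single-event beads stay in the denominator and are reported separately, without contributing lifetimes. Maintaining filament contact for 6/k, where k is the event rate on repeating beads, misses under 2% of real molecules.

She can then readjust the active fraction to about 0.1 and take lifetimes from beads that always release in one step over tens of events.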